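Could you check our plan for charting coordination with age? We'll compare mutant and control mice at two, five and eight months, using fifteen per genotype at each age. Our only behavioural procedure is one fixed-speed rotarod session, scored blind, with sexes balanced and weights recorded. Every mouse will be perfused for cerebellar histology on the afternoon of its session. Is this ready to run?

With three test ages, I looked for repeated exposure, since an insult often matters less once there has been a chance to adjust. Virologists see this when an acidification blocker curbs virus yield if added midway through infection but not if present all along, possibly because cells compensate. On the rotarod, earlier sessions may teach mutants enough to pass as normal later.

That takes a mouse that returns to the rod, and none of yours will. Because you collect brains on the day of testing, each age necessarily uses new animals, with no practice to carry forward. Run it as written, and compare genotypes at each age as usual.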